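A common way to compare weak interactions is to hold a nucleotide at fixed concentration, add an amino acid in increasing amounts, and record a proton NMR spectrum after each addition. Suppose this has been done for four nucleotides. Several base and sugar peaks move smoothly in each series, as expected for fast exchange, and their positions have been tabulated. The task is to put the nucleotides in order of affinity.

It is tempting to fit one convenient peak per nucleotide. However, protons on the same molecule can give apparent dissociation constants different enough to reverse the order. Averaging is also unsafe, because extreme values often come from small or nearly linear shifts.

Begin by fitting every resolved, nonexchanging proton separately to δ = δ₀ + Δδmax·L/(Kd + L), where L is the concentration of amino acid, present in excess. Treat these fits as diagnostics. A straight line fixes only Δδmax/Kd and cannot be ranked.

If the protons agree, or only the small or nearly linear shifts disagree, fit one shared Kd per nucleotide, letting each proton keep its own δ₀ and Δδmax. This favors the larger, more reliable shifts. Rank by that value and show the per-proton spread. If large, saturating shifts conflict, report their apparent constants separately.

Finally, repeat the ranking with each proton omitted in turn, and claim only the orders that survive. Pooling has not been validated for amino acid–nucleotide binding, so confirm important rankings with another technique.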